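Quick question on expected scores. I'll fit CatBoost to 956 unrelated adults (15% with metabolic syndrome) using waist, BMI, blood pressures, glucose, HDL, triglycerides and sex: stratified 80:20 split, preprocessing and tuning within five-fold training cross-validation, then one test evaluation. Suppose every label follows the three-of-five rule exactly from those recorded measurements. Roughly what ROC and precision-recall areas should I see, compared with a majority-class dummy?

Your label is a deterministic function of the inputs, including sex for the waist and HDL cut-offs. Boosted trees suit that structure well, since each criterion is a threshold and the diagnosis depends on their sum. With preprocessing and tuning confined to the training data, very high scores would be legitimate, although they would show recovery of the diagnostic rule and say nothing about predicting future disease.

The main limit is the finite sample. You will train on about 765 people, including 115 cases, so the learned splits won't land exactly on the clinical thresholds, and rare combinations of criteria may be learned imperfectly. That should misrank only a few borderline people. With about 29 cases among 191 or 192 test records, those few errors could take several hundredths off the precision-recall area while barely moving the ROC area.

The dummy gives everyone the same score, so its ROC area is 0.50 and its average precision equals the prevalence, despite its 85% accuracy. Use average precision for the comparison, because trapezoidal integration of a constant predictor's precision-recall curve can give a misleading value near 0.58.

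As rough estimates, expect CatBoost to reach a ROC area of 0.99 to 1.00 and a precision-recall area of 0.95 to 1.00, against 0.50 and about 0.15 for the dummy. Applying the three-of-five rule directly would score exactly 1 on both.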